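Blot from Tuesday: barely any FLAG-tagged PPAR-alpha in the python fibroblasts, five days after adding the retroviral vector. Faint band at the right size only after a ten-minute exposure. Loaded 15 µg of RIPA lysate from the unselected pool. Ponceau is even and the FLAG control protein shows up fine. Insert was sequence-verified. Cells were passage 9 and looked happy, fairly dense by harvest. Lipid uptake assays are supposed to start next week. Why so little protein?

My best bet is that only a small fraction of the pool was transduced. MLV-type vectors need dividing cells, and python fibroblasts grow slowly, especially when crowded. These vectors can also work poorly at reptile culture temperatures. The controls largely clear the transfer and antibody.

The quickest check is anti-FLAG immunofluorescence alongside untransduced cells, with three likely outcomes:

1. A few bright nuclei mean poor delivery. I'd confirm the envelope is VSV-G, since ecotropic vector won't do, then repeat at 30 to 40% confluence with 4 to 8 µg/mL polybrene and a spin at 800 g for an hour. If you infected at their growth temperature, try 37 °C for just the 12 to 20 hours with vector, including a vector-free well to check that python cells tolerate it. Concentrate the vector if needed.
2. Widespread faint staining that rises after four to six hours in 10 µM MG132 suggests rapid turnover, which is typical of PPAR-alpha. A low level may still work, so I'd test CPT1A induction with an agonist against empty-vector cells.
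3. Widespread faint staining that stays faint suggests a weak promoter, making CAG or EF1-alpha worth trying.

For the next blot, I'd sonicate the lysate to recover nuclear protein and load 30 to 40 µg.

If the vector carries a resistance marker, I'd split the pool and start selection now, with a kill curve alongside. Allowing two to three weeks for recovery, next week's uptake assay is best treated as an imaging pilot comparing FLAG-positive cells with their negative neighbours. Lentivirus is the fallback if delivery stays poor.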